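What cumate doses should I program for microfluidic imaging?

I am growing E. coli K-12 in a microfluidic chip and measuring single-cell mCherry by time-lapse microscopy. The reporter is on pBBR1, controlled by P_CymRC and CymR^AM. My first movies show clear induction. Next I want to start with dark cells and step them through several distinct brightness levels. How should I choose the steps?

Best answer: Edit the repressor before programming the pumps. On pBBR1, the S110G and A171V changes in CymR^AM raise your starting expression and leave less room between doses that barely induce and doses that saturate. Reinstate serine 110 and alanine 171, keeping the codon-optimized cassette and P_CymRC. Then try solvent alone and steps from a few micromolar to around 200 µM, continuing upward if brightness does. Image the evolved and canonical circuits alongside, because copy number could affect which is tightest. Dark cells can still leak, so confirm by western blot and an enzymatic reporter.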